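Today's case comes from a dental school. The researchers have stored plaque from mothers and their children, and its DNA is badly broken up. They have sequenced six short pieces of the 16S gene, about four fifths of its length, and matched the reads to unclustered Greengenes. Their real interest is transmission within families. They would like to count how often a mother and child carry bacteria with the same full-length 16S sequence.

Most of us would take the best database hit in each sample and count matching identifiers. With so much of the gene read, surely a hit is a single sequence?

Usually it isn't. Even with perfect reads, expect only around 40% of entries to be unique, about double what V4 manages. The rest have neighbours differing only in unread positions. Mother and child can therefore carry different sequences, receive the same identifier, and inflate your sharing count.

So, before comparing anyone, amplify the whole deduplicated database in silico, allowing two mismatches per primer. Trim to the sequenced bases, remove primers, and group entries that agree everywhere, including in which regions fail. Do this yourself, because my 40% reflects a single panel and database.

Next, sort the real reads by primer, fit one maximum-likelihood abundance vector per sample across all regions, and report sharing by group. A shared group of twenty leaves the full sequence unresolved. A shared group of one identifies a reference entry, although even that cannot prove transmission.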